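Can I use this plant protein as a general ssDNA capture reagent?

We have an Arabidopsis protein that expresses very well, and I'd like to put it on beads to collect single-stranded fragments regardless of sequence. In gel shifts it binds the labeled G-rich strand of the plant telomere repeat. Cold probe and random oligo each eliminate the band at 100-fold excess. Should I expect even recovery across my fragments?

A band vanishes when unlabeled DNA takes most of the protein, which it can do through abundance as well as affinity. With limiting protein and saturating probe, the surviving fraction is about 1/(1 + x/r), where x is fold excess and r is the competitor's dissociation constant (Kd) over the probe's. At your dose, DNA that binds ten times worse leaves just 9%. Your gel also says nothing about the C-rich strand, which might bind much better than either oligo. Your beads could therefore be strongly biased.

Before making them, compare the G-rich strand, C-rich strand, duplex and scrambles of equal length and composition by surface plasmon resonance. Include several repeats, since one may bind poorly. Load the biotinylated DNAs at equal, low density and titrate protein, starting at 50 to 800 nM. Fit equilibrium signals to R = Rmax × P/(Kd + P), where P is protein concentration.

Large ratios between apparent Kd values warn of uneven capture. Similar values support nonspecific binding, although only among the sequences tested.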